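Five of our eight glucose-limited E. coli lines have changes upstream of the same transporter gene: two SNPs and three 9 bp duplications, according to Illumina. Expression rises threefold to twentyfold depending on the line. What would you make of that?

That is strong parallel evolution, most likely for better glucose scavenging, but I suspect the three duplications are really IS insertions. IS1 typically duplicates 9 bp of its target, as does IS10 if your strain carries it, and short-read analysis can miss the element between the copies. Either can raise expression by supplying promoter sequences or disrupting repressor binding.

Amplify across each site with a 2 to 3 min extension, alongside the ancestor. IS1 adds about 0.8 kb and IS10 about 1.3 kb, while a simple duplication will look ancestral in size. Sequence the products, then map all five changes against known promoters and operators to see whether mutation type, position or orientation explains the expression range.

To establish the benefit, move one SNP and one insertion into the ancestor and compete them under glucose limitation. Check the remaining three lines for unassigned junctions and mutations in the transporter's regulators, since they may have reached the same result another way.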